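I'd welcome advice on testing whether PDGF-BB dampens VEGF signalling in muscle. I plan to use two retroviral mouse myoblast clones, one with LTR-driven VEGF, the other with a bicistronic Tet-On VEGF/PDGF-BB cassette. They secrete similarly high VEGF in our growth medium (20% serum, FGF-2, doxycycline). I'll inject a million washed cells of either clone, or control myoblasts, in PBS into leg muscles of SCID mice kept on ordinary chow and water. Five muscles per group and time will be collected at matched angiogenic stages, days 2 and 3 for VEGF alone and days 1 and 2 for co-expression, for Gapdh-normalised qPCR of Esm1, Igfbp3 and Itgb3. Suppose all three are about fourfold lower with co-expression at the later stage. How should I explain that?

Your clones are matched in medium containing doxycycline, so the first thing to ask is whether that match survives implantation. The LTR needs no inducer, but Tet-On does, and you are washing the cells and putting them into mice that receive none. Residual doxycycline should diffuse away within hours. Existing mRNA and protein will provide a brief pulse, after which both VEGF and PDGF-BB production should fall towards leak levels over roughly a day.

By day 2, you would be comparing a largely switched-off graft with one still making VEGF. Esm1 in particular tracks ongoing VEGF signalling, and induced and uninduced expression commonly differ by tenfold or more, so withdrawal could readily account for a fourfold fall across your targets. Early vessel enlargement wouldn't exclude this, because the initial pulse could start it.

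The different harvest days could also affect Gapdh-normalised values through endothelial abundance. That deserves a check against Pecam1 or Cdh5, but is probably smaller than the loss of induction.

I would explain the result as most likely reflecting VEGF withdrawal from the Tet-On clone, and it would not show that PDGF-BB dampens signalling. Give all groups doxycycline, starting several days before injection, or use the same constitutive promoter for both constructs. Then measure VEGF and PDGF-BB protein in the muscles at each harvest. If the targets remain lower at comparable VEGF levels, dampening becomes a reasonable interpretation.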